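A PCR target 100 bases long reports only on those bases. When papillomavirus DNA breaks open and joins a human chromosome, laboratories infer the event from loss of such a target. Breaks elsewhere leave it intact, so integration is undercounted. A test tied to one local feature misses versions of an event that don't produce it.

**Exercise**

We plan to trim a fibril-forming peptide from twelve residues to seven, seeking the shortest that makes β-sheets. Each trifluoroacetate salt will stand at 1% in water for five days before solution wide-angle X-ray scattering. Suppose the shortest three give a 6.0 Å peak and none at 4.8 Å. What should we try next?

**Solution**

Several variants are being judged by one signature, so any that lacks it will count as negative. The 4.8 Å strand reflection corresponds to the PCR target, and differently packed sheets to breaks outside it. We could therefore overestimate the minimum length. Adding targets helps PCR, but here we need another technique.

β-sheet fibrils can lack this reflection, possibly because their strands pack obliquely. The 6.0 Å peak may be the distance between stacked sheets, although 8–12 Å is more familiar. Remove the trifluoroacetate and record infrared spectra in D₂O, matching concentration, acidity, counterion and age to a fresh scattering sample. If a strong, narrow band appears near 1620 cm⁻¹ and cryo-electron microscopy shows fibrils, report differently packed β-sheets, with stacking as a tentative assignment.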